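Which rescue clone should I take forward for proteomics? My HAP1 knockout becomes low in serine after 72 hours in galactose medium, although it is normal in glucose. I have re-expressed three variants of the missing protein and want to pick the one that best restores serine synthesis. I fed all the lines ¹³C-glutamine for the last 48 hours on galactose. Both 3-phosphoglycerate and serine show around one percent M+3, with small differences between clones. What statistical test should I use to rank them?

Your 3-phosphoglycerate is barely labeled, even after two days. Serine is made from it, so your ranking would rest on differences close to background, whichever test you used. Longer glutamine labeling is unlikely to help, and galactose feeds glycolysis slowly.

Repeat the experiment with glucose as a brief tracer. Grow the parent, knockout and clones on unlabeled galactose for 72 hours, aiming for equal cell numbers at harvest. Pipette a little concentrated [U-¹³C₆]glucose into the medium already on them, using the lowest dose that labels the precursor well in a pilot. Quench at least three wells per line at 10 minutes and three more at 30. Such short exposure can leave the established defect visible.

Correct for natural abundance and calculate M+3/(M+0 + M+1 + M+2 + M+3). Confirm strong, similar 3-phosphoglycerate labeling, then rank clones by how closely their phosphoserine and serine fractions approach the parent's.

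The approach has had limited validation and could miss a rapidly reversed defect. Check that your knockout still separates from the parent, and that your chosen clone also restores unpulsed pools.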